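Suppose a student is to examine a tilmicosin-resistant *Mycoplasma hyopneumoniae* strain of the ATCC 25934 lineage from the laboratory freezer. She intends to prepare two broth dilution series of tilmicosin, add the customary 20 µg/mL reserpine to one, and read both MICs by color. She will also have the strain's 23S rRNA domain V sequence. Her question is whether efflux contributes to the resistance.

**1. What should she change, and why?**

She should use 5 µg/mL reserpine. Adding 20 µg/mL inhibits this lineage without any antibiotic, so wells could stay unchanged in color and falsely suggest efflux. At 5 µg/mL, growth is normal and large macrolide MIC shifts remain detectable. This is known in one medium, so a different broth calls for an antibiotic-free tolerance check first.

**2. How should she read the experiment?**

With solvent equal in both series, she should require antibiotic-free reserpine, solvent-only and untreated controls to turn together. She then divides the MIC without reserpine by the MIC with it. A repeatable ratio of at least four suggests efflux, which may coexist with a domain V mutation. An unchanged MIC does not exclude it.

**3. Why does the higher dose inhibit growth, and does the answer alter her plan?**

Reserpine itself is probably responsible, but its solvent has not been ruled out. Comparing reserpine cultures with dose-matched solvent cultures would help separate them. Either cause could distort the MIC, so she should proceed at 5 µg/mL with all three controls.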